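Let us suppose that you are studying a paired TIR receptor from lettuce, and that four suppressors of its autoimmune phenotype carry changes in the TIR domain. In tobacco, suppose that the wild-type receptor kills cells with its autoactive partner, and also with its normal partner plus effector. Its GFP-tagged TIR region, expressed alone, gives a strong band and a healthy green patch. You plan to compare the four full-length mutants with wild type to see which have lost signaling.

Before approving that plan, recall when it needs a supplement. In Arabidopsis RPS4, the substitutions A38V and L101F, found in suppressed slh1 plants, still allow the full-length receptor to kill tobacco cells with RRS1. Put them into residues 1–250 alone and death disappears. That is why we test RPS4 TIR candidates both ways before calling any of them passengers.

But that comparison works because the wild-type RPS4 fragment kills. Look again at our lettuce fragment. The protein is there and the leaf stays green. Whatever the reason, a mutation has no death to take away. Four more green patches would tell you nothing about lost function. Your full-length pair does give a response, so it is the right assay.

Here is how you run it. First, introduce each substitution into the complete receptor, with the same promoter and tag as the wild type, so that only the residue differs.

Second, agroinfiltrate each mutant with the autoactive partner. In a separate patch, combine it with the normal partner and the effector. You are now testing both ways of switching on the pair.

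Third, place the matching wild-type combinations on the same leaves, and include the partner without the receptor. These show that the tissue responds and that the response needs your protein. Repeat across several plants.

Fourth, collect tissue at two days and immunoblot it, so that you don't mistake an absent protein for an inactive one.

Fifth, score death at three days. A mutant that accumulates normally and fails to kill is impaired in this assay. For one that still kills, write that you detected no defect. Which mutation causes suppression in lettuce is then a question for crosses.

So leave the mutant fragments unmade, and clone your four full-length constructs as planned.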